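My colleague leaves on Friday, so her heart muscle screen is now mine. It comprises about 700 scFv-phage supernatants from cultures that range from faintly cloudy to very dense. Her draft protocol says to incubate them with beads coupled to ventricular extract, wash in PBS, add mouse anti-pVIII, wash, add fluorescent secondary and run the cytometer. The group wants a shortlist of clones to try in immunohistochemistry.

I expect to cross out her first wash. These cultures will have uneven phage yields, and on washed beads the nonspecific deposit from a rich supernatant can stain like a real hit. Phage left in solution seem to act as a sink for extra anti-pVIII, making background less dependent on yield.

My revision reads as follows. Combine 40 µL of beads holding about 200 ng of extract with 100 µL of supernatant, and leave overnight at 4°C. Without spinning or exchanging buffer, bring anti-pVIII to 1 µg/mL and shake at room temperature for an hour. Pellet, wash once in PBS and apply secondary at about 4 µg/mL. Shortlist clones whose geometric mean is at least twofold above the average for phage displaying no scFv.

Neither the sink explanation nor the effect on weak binders is established. Before committing the samples, I'll put that control phage through her version and mine at 10^8, 10^9 and 10^10/mL, alongside a known binder. The most level, reproducible background decides it. Should I ever increase the antibody, I must repeat this check, since the benefit could vanish.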